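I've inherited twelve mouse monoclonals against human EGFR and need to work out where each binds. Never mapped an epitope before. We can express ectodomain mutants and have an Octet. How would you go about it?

I'd first sort the antibodies into competition groups on the Octet, then assign each group to a domain, and only then make point mutants. That keeps the number of constructs manageable.

Start by confirming that each purified antibody binds the full ectodomain. Load it on anti-mouse Fc sensors at about 5 to 10 micrograms per mL and dip into 100 nM EGFR, using PBS with 0.1% BSA and 0.02% Tween 20. A blot of reduced and nonreduced EGFR is also worthwhile, because binding after reduction suggests a linear epitope that you can map with overlapping peptides.

For binning, capture tagged or biotinylated EGFR, saturate with the first antibody at 200 to 300 nM for five to ten minutes, and then dip into the second at about 100 nM with the first still present. Test every pair in both orders, with self-pairs and buffer controls. Include cetuximab as a domain III landmark. Blocking means that sites overlap or lie close together, while one-way blocking often reflects incomplete saturation or fast dissociation.

Next, swap each of the four human domains for its mouse counterpart, after checking which antibodies fail to bind mouse EGFR. Swaps usually fold better than fragments in this disulfide-rich protein. Displaying them on CHO cells and reading binding by flow cytometry saves purification and avoids the endogenous human EGFR on HEK293 cells. For antibodies that recognize both species, use truncations or swaps with another ErbB family member.

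Within the right domain, change exposed human residues to the mouse ones, first in small clusters and then singly. Mouse antibodies tend to target those differences, and an alanine scan of surface residues is the fallback. Normalize to an expression tag, and trust a loss of binding only if a noncompeting, conformation-sensitive antibody still binds.

Allow roughly two months. If you need a full footprint for your favorites, use cryo-EM or crystallography of Fab complexes, or hydrogen-deuterium exchange if regional detail is enough.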